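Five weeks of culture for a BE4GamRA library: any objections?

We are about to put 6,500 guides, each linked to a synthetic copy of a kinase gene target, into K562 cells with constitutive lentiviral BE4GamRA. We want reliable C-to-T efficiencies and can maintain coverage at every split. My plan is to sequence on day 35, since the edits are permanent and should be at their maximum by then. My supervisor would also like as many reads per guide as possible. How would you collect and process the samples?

Best answer: Build the measurement around days 10–17. In this system, average editing falls and replicates agree less from about three weeks after library infection, even when coverage is maintained. Day 35 lands well into that decline.

An edit is permanent in the cell's descendants, but you are measuring a fraction of a population, and that depends on which cells multiply. Coverage limits random drift and does not prevent selection. The editor may be toxic, or subclones with weak or silenced expression may expand for unrelated reasons. The following procedure works either way.

1. Perform two separate infections and keep each above its starting coverage.
2. Freeze a pellet from each every three or four days, making sure to include days 10, 14 and 17.
3. Sequence the targets. Compare mean editing over time, the correlation between replicates at positions 4–8, and the correlation between days. Expect days 10–17 to agree closely.
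4. Exclude late harvests where editing or agreement falls. This step matters most. Adding every pellet would raise your read count while bringing in your least reproducible data.
5. Remove guides with fewer than 100 reads in any of the samples you are combining.
6. Within each replicate, sum each guide's edited reads across the stable days, and do the same for its total reads. Divide the first sum by the second to get its efficiency.
7. Recheck the correlation between the two pooled replicates, expecting roughly 0.9. Agreement between days cannot replace this, because serial harvests of one culture are not independent.
8. Add the two replicates' counts and recalculate the efficiencies.

Give your supervisor the extra depth by pooling days 10, 14 and 17, and take day 35 off the calendar.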